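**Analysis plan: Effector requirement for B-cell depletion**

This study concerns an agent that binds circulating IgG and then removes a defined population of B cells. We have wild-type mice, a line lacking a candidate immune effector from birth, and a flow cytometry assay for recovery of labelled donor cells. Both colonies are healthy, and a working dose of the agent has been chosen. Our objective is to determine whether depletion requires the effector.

**Primary comparison.** We will estimate the genotype gap among mice given the same IgG before challenge. Knockouts may have a different antibody pool and form poorer complexes, which could create the whole appearance of an effector requirement. Adjusting for total IgG would be inadequate because, at equal doses, subclasses can support anything from no depletion to the full effect.

**Groups.** Genotype, agent or vehicle, and presence or absence of added IgG will define eight groups. The four supplemented groups take priority if animals are limited.

**Procedure.** We will measure total IgG and subclasses in a pre-bleed. Supplemented mice, including vehicle controls, will receive 1 mg of polyclonal human IgG from one batch intraperitoneally. Monoclonals are excluded because they can cause fatal reactions on challenge. After 24 hours, all mice will receive labelled target and non-target B cells from one donor pool, followed four hours later by agent or vehicle. We will harvest at 72 hours, since earlier counts may reflect speed rather than extent, and confirm serum IgG.

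**Calculation.** Within each genotype and IgG condition, depletion equals 1 − (treated target recovery / mean vehicle recovery). We will report wild-type minus knockout depletion with a 95% confidence interval. Comparing vehicle groups will show whether IgG alone removes cells.

**Interpretation.** If supplementation closes the gap, we will conclude that the effector is not required under these conditions. A persistent gap will make a direct role more plausible, while an interval spanning both zero and an important gap will be inconclusive. Without usable supplemented groups, we will report only a strain difference.

**Checks and limits.** We will seek agreement from a downstream knockout and acute effector depletion in wild-types. Because added IgG could mask a partial contribution, rescue will prompt a repeat at a submaximal dose. We will call the knockout's antibodies abnormal only if measurements show it.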